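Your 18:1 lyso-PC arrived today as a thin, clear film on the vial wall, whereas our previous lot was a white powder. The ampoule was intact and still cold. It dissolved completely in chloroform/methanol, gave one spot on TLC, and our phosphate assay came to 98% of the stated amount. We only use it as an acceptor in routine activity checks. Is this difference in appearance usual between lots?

Yes, that is a normal difference between lots, and your material is fine to use. Lyso-PC with an 18:1 chain can look like a powder, a waxy solid or a clear film, depending on how the solvent was removed and how much trace moisture it holds. An intact, cold ampoule, complete dissolution, a single TLC spot and 98% of the stated phosphate are all you need for routine activity checks.

Since it is already in chloroform/methanol, keep it at -20 °C in glass with a PTFE-lined cap, ideally under nitrogen or argon, and use your phosphate result to set the concentration. Let the vial reach room temperature before opening, and mark the liquid level so that you can spot evaporation.

For assays, dry down what you need under nitrogen and vortex it into water or near-neutral buffer, where it should give a clear solution. Make that fresh or freeze it in single-use portions, and use it at the same concentration as the previous lot.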